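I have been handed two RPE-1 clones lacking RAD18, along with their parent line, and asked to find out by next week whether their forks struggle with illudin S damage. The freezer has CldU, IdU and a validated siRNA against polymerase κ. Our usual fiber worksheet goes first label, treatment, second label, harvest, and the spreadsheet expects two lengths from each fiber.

When will the damage actually be there? Illudin S has to be reduced before it alkylates DNA, which is probably why its effect keeps growing after washout. If I follow the worksheet, I may measure too early and clear clones that really are defective. Waiting matters more than getting joined tracks.

So I will give 25 µM CldU for 30 minutes, wash, and treat with 50 ng/ml illudin S for an hour. After another wash, the cells get three hours in plain medium. Only then will I add 250 µM IdU for 30 minutes, rinse with cold PBS and harvest.

The spreadsheet has to change too. After four unlabeled hours, neighboring tracks need not share a fork. I will pool each color within a condition and divide the IdU median by the CldU median.

Each line needs a vehicle dish on the same clock, which should give about one. The treated parent might too, so polymerase κ knockdown will show whether the drug worked. Three hours is only a working figure, so I will first try zero, one and three, keeping the shortest that clearly distinguishes knockdown from parent.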